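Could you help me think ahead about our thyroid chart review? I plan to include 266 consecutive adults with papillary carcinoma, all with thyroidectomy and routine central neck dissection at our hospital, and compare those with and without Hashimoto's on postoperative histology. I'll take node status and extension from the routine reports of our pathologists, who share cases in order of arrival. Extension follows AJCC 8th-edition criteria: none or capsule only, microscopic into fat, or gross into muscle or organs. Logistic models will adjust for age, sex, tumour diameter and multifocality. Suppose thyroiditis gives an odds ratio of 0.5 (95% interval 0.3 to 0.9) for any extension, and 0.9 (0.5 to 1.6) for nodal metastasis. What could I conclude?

Routine pathology reports record judgements of varying difficulty. Tumour in a node is usually clear, as is gross invasion described at surgery. Microscopic extension into fat is harder to call because the thyroid's capsule is incomplete, and pathologists draw that line somewhat differently.

Could those differences produce your odds ratio of 0.5? Patients with Hashimoto's would have to be concentrated among the readers least willing to call extension. Your cases are shared in order of arrival, so both groups should meet much the same mix of strict and lenient readers. Such errors tend to pull an odds ratio towards 1, making them an unlikely explanation for a halving. The routine reports are adequate for this comparison.

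You could conclude that, among adults having this operation for papillary carcinoma, Hashimoto's is associated with about half the odds of extrathyroidal extension after adjustment for age, sex, diameter and multifocality. The interval is compatible with odds 10% to 70% lower. Describe the outcome as microscopic or gross extension combined, since only gross extension affects AJCC 8th-edition staging, and present it as an association, since a chart review cannot establish protection.

For central nodal metastasis, you would have no clear evidence of an association. That interval runs from half the odds to 60% higher odds, so a meaningful difference in either direction remains possible.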